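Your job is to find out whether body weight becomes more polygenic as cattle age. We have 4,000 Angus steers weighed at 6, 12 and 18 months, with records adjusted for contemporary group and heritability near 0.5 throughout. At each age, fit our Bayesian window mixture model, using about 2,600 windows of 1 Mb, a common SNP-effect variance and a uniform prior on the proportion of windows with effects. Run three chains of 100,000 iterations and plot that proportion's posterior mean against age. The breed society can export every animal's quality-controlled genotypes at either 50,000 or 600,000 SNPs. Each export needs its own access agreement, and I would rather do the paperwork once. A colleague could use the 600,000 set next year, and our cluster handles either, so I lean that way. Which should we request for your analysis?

Since your cluster handles either set, what matters is which better estimates the proportion of active windows. The two panels give about 19 and 230 SNPs per window. With very few markers, causal variants are missed or their signal is shared among neighbouring windows. With very many, tagging levels off, while each decision to include a window involves more and more poorly determined effects. Angus have long shared haplotypes, so 19 markers per megabase should already capture most of the common variation at this scale. The extra markers would add some information, but you would still have only 4,000 animals.

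Could the remaining gaps in tagging create an age trend? They could shift the estimated proportion, but the animals and markers are the same at each age and heritability is steady, so much of that bias should be shared. Nor does the denser panel automatically give each window twelve times the variance, because the common SNP variance can shrink to compensate.

That adjustment does point to a harder problem. Many active windows with small effects already look much like fewer with larger effects, so the chain must move the proportion and the variance together. With roughly 230 correlated effects per window, a conventional sampler risks doing this very slowly, because the huge number of current effects pins down the next variance draw, which in turn constrains those effects. Predictions could look fine while the proportion still reflects its starting value after 100,000 iterations. I can't say that your implementation would stall, but the risk falls on exactly the quantity you want plotted, for a modest gain in tagging. Your colleague's possible use next year doesn't outweigh that.

Please request the 50,000 set. I am moderately confident it is the better choice here, even if it means another agreement later. I will start the three chains at widely separated proportions, and read a trend only if they agree and the age differences stand out against the posterior uncertainty.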